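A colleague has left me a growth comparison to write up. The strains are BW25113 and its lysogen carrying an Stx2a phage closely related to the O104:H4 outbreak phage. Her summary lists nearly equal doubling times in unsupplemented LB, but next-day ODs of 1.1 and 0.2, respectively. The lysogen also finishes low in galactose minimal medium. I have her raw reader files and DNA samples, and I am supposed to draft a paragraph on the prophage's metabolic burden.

First I need to know whether those cells grew and then lysed. These lysogens can keep pace in LB, then drop early in stationary phase to about 10-30% of the parent's endpoint, apparently by inducing unprompted. The evidence is narrow, and I wouldn't assume it for 933W, whose uninduced release can be undetectable.

I'll plot every complete curve and calculate 1 − final/peak. Then I'll use qPCR to compare phage-to-chromosome ratios in final whole cultures and exponential starters. A steep rise alongside falling OD points to induction. Galactose needs its own check, since its deficit could still be metabolic.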